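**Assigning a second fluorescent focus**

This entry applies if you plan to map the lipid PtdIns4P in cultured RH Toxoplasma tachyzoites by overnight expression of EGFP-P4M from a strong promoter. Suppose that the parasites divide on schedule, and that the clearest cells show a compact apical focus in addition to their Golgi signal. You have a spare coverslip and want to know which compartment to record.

Suspect the probe first. In these parasites, plentiful P4M often creates an apical cluster of small vesicles holding secretory cargo from dense granules, even while growth looks normal. Stain the spare coverslip for the cargo protein GRA3 at 24 hours after transfection. In that channel, score clusters in about 50 parasite vacuoles apiece from bright, dim and untransfected groups. If all stay near one or two percent, keep the probe. If clusters increase with brightness, record the focus as induced, move to dim cells or the weaker binder GOLPH3, and score again.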